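One decay function for each phase seems sufficient to anyone analysing cocoa butter by NMR. Yet such a fit reports α crystals in samples that have none. Probably the function for the other crystals is too rigid, and the α term takes what remains.

An exponential starting at zero seems equally reasonable for pollutant uptake into plastic. When uptake begins with a burst, the fitted rate becomes too high, and materials can even swap rank. Both models leave real signal without a proper home.

Exercise.

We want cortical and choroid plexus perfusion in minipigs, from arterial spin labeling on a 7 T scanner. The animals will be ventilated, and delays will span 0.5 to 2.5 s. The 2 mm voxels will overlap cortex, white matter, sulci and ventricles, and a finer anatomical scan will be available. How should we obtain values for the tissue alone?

Solution. Unmixing requires deciding which components may carry signal, and whatever we wrongly exclude is added to the rest. The customary choice is gray and white matter. That would leave labeled water in cerebrospinal fluid (CSF) unrepresented, like the burst, and gray matter would swell, like the α term. Human estimates at 3 T run roughly 10% high in cortex and 30% in plexus at routine delays. We should suspect the same direction in minipigs, but the size needs checking.

Segment gray matter, white matter and CSF, making sure that the plexus counts as gray matter. At each delay, regress on all three fractions within a local kernel, then fit perfusion to the gray matter series. Repeat without CSF, which should raise values mainly near fluid spaces. Leave the CSF coefficient uninterpreted, as arterial contamination prevents it from measuring blood–CSF exchange.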